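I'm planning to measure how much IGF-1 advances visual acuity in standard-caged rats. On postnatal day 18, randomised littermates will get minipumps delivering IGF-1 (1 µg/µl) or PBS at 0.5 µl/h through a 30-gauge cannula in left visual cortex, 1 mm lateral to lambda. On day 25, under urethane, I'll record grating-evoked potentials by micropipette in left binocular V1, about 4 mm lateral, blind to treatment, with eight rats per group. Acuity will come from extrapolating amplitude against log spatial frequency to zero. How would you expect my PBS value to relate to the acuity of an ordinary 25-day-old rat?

I'd expect your PBS value to be essentially that of an ordinary 25-day-old rat recorded the same way, roughly 0.5–0.6 cycles per degree, and still well below the adult value of about 1.

Could the surgery and infusion shift it? They would have to damage the recorded cortex, disturb vision or appreciably set back the pups' growth. A 30-gauge cannula is about 0.3 mm wide, and its scar extends a few hundred micrometres, whereas you record about 3 mm away. The pump delivers 84 µl over the week, but that is only about 8 nl of isotonic fluid a minute, slow enough to clear as it arrives. Both eyes stay open, and pups normally recover from brief surgery within a day or so. Also, a modest general reduction in response amplitude would mainly change the slope of your fitted line, with little effect on its zero crossing.

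So the PBS group is a sound baseline, and since the IGF-1 littermates share the whole procedure, the difference between them measures the advance you're after.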